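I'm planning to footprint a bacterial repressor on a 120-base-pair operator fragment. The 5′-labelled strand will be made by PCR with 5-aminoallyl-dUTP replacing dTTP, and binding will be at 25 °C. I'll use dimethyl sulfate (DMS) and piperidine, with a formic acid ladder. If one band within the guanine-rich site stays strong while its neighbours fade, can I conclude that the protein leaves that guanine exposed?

Your inference depends on a reagent keeping its usual selectivity on an unusual substrate. Additional groups can react in such circumstances, yielding products that impersonate the expected ones. In oxygenase assays, for example, routine iron supplements can replace a peroxide product with an isomer of the same mass, probably by breaking its oxygen–oxygen bond.

Your candidate is aminoallyl-dU. A cut there could resemble an exposed guanine, so you would underestimate protection and miss a contact.

In aptamer DNA, this residue gives bands with both DMS and formic acid after piperidine, unlike thymine. The evidence is slim and the mechanism unknown, so treat it as a suspicion in your duplex. Assign the ladder to A, G and aminoallyl-dU, and the DMS lanes to G and aminoallyl-dU. Then probe protein-free fragments made with each nucleotide. If your band belongs to the modification, the dTTP version should lack it, and you should exclude it from guanine scoring.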